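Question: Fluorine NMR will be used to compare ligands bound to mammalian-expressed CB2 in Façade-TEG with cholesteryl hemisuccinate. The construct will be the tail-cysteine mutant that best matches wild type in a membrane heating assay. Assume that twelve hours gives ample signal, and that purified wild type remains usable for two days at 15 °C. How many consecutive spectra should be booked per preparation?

Model answer: Sensitivity normally limits such bookings, but twelve hours is stated to be enough. The tempting answer of four, however, borrows wild type's lifetime on the strength of a resemblance seen elsewhere. Two proteins that are equally robust in a supportive setting can differ sharply outside it.

The membrane assay could readily select CB2 lacking its palmitoylation site, which deteriorates rapidly in detergent, conceivably because its tail is no longer restrained. Later spectra would then come largely from inactive receptor, and decay could be mistaken for a ligand effect.

No number is justified until the mutants are ranked in detergent, where a membrane loser may overtake the winner. Purify each functional candidate and wild type into the NMR buffer, and compare activity loss near 40–42 °C. Assign the palmitate directly by tandem mass spectrometry of unreduced, unalkylated protein, and spare that cysteine. Finally, hold the selected mutant at 15 °C, assay it every twelve hours, and book only as many spectra as it survives.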